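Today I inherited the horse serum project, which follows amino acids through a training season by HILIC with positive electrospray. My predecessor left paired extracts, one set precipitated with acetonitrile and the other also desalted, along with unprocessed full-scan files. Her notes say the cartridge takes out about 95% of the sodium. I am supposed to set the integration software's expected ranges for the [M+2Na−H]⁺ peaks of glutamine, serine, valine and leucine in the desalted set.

First I must find where sodium elutes, using its formate cluster at m/z 226.95, and mark my four compounds against it. That order sets the direction I should expect.

Simply lowering all four ranges would ignore how strongly sodium suppresses the spray. An adduct's area goes roughly as recovery times ionization efficiency times adduct fraction. Behind the sodium apex, suppression probably limits the signal more than sodium supply does, and the remaining 5% can still make adducts.

If glutamine and serine come after sodium, I will therefore expect their disodium peaks to grow. Leucine, being early and less polar, should lose area, and valine could stay where it is.

This pattern has only thin support, from plasma, and I cannot tell whether polarity or retention drives it. My numerical ranges must come from the absolute areas in these paired extracts, with protonated ions tabulated separately. I will judge sodium removal from the cluster signal, so that a bigger glutamine adduct does not get a good extract rejected.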